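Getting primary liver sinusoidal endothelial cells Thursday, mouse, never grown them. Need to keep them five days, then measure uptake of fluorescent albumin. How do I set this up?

Plate them densely on their final assay surface and don't passage them. They barely divide and lose fenestrae and scavenging activity within days, so run some wells on day 1 as a benchmark for day 5.

Before Thursday, coat glass-bottom wells with fibronectin (about 5 µg/cm²) or collagen I, and get the supplier's endothelial medium. Keep serum at about 5% or less, as high levels suit them poorly. Seed around 150,000 to 200,000 viable cells/cm², and gently wash off debris after two to four hours for fresh cells, or next morning for thawed ones. Change half the medium daily. Use 37 °C and 5% CO2, with 5% oxygen if available, which helps preserve function.

Check your probe now, because their scavenger receptors take up modified albumin far better than native albumin. Fluorescent formaldehyde-treated albumin is the standard choice. If native albumin is the point, expect a weaker signal and include labeled acetylated LDL as a positive control.

For the assay, give them 30 minutes in serum-free medium, then 10 µg/mL probe for 15 to 30 minutes. Wash three times with cold PBS, fix in 4% paraformaldehyde, stain nuclei and measure fluorescence per cell. Include no-probe, 4 °C and 100-fold excess unlabeled ligand controls. Choose an Alexa Fluor label if you can, since FITC dims in acidic endosomes.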